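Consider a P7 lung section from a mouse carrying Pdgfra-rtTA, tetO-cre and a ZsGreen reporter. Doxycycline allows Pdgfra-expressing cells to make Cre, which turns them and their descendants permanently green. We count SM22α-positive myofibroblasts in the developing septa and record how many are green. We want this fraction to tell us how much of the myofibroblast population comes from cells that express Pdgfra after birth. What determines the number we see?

Most people would simply feed the mother doxycycline. However, ignoring background, observed contribution = true contribution × labeling efficiency, so halving efficiency halves the answer. Efficiency depends on drug reaching the pup, whose only food is milk, and milk probably delivers too little. It follows that the starting dose should bypass milk. Give each pup 100 mg/kg doxycycline intraperitoneally at P0, then maintain the dam on 625 mg/kg doxycycline chow through P7. The gain is reportedly large but unquantified, so check reporter coverage of PDGFRα-positive cells with and without injection.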